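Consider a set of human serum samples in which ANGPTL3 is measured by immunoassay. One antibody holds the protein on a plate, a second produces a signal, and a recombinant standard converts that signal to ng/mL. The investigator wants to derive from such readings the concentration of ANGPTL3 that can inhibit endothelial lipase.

Let T and M be the mass concentrations of trimer and monomer. Mutant experiments in vitro indicate that only T inhibits. Antibodies against different epitopes can sandwich either form, so, assuming equal response and ignoring fragments and complexes, the reading is T + M. It overstates T by the factor 1 + M/T.

In the recombinant standard, M is small, so calibration looks sound. In serum, limited data indicate that M exceeds T, making the factor greater than two. Dilution scales both terms together and cannot reveal the error.

To remove M, use the same monoclonal for capture and detection. A chain has one epitope, so a captured molecule with n chains has at most n − 1 left. Monomers give nothing, while trimers and other oligomers give signal. Calibrate with verified trimer, and divide ng/mL by 190 for nM.

This reasoning makes testable predictions. Size-fractionated serum should show one early peak, raised by a wild-type spike but barely by a monomeric mutant. Because ANGPTL3/8 has n = 2, measure its cross-reactivity and correct for it.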